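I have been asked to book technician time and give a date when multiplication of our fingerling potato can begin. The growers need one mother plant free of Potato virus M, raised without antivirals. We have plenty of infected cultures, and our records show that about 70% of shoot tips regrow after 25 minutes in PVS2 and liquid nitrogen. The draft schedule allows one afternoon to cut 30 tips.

The date depends on getting a clean plant, and that 70% only tells me about regrowth. Virus M is stubborn, so our comfortable exposure probably preserves infected cells. I need to budget for PVS2 treatment so long that just 3–5% of frozen tips make organized shoots. I cannot expect a shorter soak, a modest extension or an unfrozen treatment to do the job.

First I will book a pilot of 120, 135 and 150 minutes at 22°C, each followed by freezing. If the chosen time gives 3% regrowth and I assume a third are clean, the yield y is 0.01. A 95% chance of one clean plant takes ln(0.05)/ln(1−y) tips, or about 300. Thirty would give only about one chance in four. I will request labor for 400.

After the pilot and main run come three months until RT-qPCR, then three greenhouse months before retesting negatives. Multiplication therefore starts at least six months after the main freeze. Support for this regrowth target is slim, so the date stays provisional until those tests are back.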